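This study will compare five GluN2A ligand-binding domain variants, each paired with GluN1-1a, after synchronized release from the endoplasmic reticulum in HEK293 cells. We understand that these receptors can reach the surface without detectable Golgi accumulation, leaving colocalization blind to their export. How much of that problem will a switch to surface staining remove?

Staining will reveal the delivery that colocalization misses, whichever route the receptors take. It distinguishes moderate defects (roughly a third of the signal lost) from severe ones (about a tenth or less remaining), although this does not prove that it ranks variants better. It measures net delivery, so suspected internalization differences will require an antibody-uptake assay.

Because the trafficking pattern varies among laboratories, we will verify it with a wild-type time course, using GluN1/GluN3A as the Golgi-accumulating control. Our primary endpoint will be the 60-minute surface-to-total ratio, relative to wild type.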